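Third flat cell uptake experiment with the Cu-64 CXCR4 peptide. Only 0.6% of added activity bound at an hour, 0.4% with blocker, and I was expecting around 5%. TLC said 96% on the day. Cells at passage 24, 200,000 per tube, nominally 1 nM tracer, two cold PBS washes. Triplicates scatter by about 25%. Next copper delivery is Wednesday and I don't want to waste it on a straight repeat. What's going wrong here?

My best bet is too few receptors in the tube, from low cell numbers and possibly declining CXCR4 expression. Assuming 0.5 mL, 5% binding requires about 75,000 occupied receptors per cell. With your scatter, 0.6% versus 0.4% isn't convincing specific binding.

Before Wednesday, check surface CXCR4 by flow with 12G5, and thaw an early passage. Borrow Jurkat cells as a positive control if you can. If yours are adherent, lift them with EDTA, since trypsin can strip the receptor.

Next I'd suspect excess unlabeled peptide competing for sites, so recalculate that 1 nM from all the precursor used. The tracer could also be damaged, because TLC can miss radiolysis. Run radio-HPLC and add ascorbate after labeling.

On Wednesday, compare your cells with the positive control at 200,000 and 2 million per tube, using 0.1 and 1 nM tracer, with and without 10 µM AMD3100. Use 250 µL with 0.5% BSA and include cell-free blanks. Tiny pellets are easily aspirated, which may explain the scatter, so leave a little liquid behind or spin through oil.

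If more cells or less peptide rescues binding, keep those conditions. If only the control binds, replace your culture. If even flow-positive cells fail with intact tracer, test the nonradioactive copper complex in a competition assay before ordering more activity.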